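When is one sighting really one thing? In aerial fish surveys, spotters probably log nearby schools separately and lump distant ones together. Sightings become fewer and bigger with distance, and an analyst may correct for fish that were never missed. So a count of objects depends on how the units are grouped at the place where you observe them. Now take that thought to the microscope.

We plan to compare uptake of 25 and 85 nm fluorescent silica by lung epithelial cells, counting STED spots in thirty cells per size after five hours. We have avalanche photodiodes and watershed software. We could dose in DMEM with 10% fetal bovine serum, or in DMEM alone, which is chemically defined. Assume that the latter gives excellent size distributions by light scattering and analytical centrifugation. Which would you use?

Our particles are the schools, and our spots are the sightings. Wherever particles crowd, expect fewer, brighter spots and an understated uptake. What you couldn't guess from fish is where they crowd. Without serum, this silica can form micrometre-sized agglomerates on the cell surface, which neither sizing instrument examines.

And here the comparison breaks down. The surveyor can still add up biomass, but our detector saturates. Turn down the laser and single particles vanish, while watershed finds no valleys within the lump. We have to prevent it from forming.

So use the serum, which probably works by coating the silica with protein. Dilute freshly to about 1.2 µg/mL for the small particles and 50 µg/mL for the large, giving roughly equal numbers. Then image a pilot coverslip, and call the particles dispersed only when you see separate spots and no large clumps on the cells themselves.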